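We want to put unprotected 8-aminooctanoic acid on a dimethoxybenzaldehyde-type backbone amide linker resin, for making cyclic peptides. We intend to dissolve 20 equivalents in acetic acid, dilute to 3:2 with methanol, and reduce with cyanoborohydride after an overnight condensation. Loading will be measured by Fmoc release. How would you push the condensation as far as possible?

You can forget this amino acid's poor solubility in THF and dichloromethane, since you're dissolving it in acetic acid.

The real choice is how to pull out water with an amine and an aldehyde in the same vessel. A drying reagent that is consumed chemically can open competing routes for either one, leaving fewer sites loaded.

On indole aldehyde resin in your solvent, trimethyl orthoformate gives about a third of the loading of 3 Å sieves, perhaps for that reason. Your aldehyde is different, so I only suspect the same ranking. If it holds, trying orthoformate alone could make you reject a usable resin.

Because excess sieves win on the indole resin despite the acid, compare both agents on small portions of yours. For the sieve arm, use 5 g of beads per 150 mg of resin, with 7.5 mL of acetic acid and 5 mL of anhydrous methanol. Shake both arms for 18 hours at 37 °C, and remove the sieves. Reduce each with 30 equivalents of NaBH3CN, vented in a hood for hydrogen and HCN. Wash away the dust, install Fmoc, dry, and adopt whichever assays higher.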